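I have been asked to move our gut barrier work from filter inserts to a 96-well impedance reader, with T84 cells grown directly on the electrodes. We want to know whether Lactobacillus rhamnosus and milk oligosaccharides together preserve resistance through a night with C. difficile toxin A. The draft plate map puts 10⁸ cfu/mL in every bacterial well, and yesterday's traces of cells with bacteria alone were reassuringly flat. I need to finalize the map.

Those flat traces cannot justify the dose, because an overdosed monolayer can look healthy until toxin arrives. The bacteria will multiply overnight whichever instrument reads them, and joint protection can peak near 10⁵ cfu/mL and vanish above 10⁷.

I will center the map on 10⁵ and run tenfold steps from 10³ to 10⁸, with and without oligosaccharides at a level that protects under 10% alone. Washed bacteria go onto the cells two hours before toxin. I also need oligosaccharide-only, toxin-only and 20% MRS reference wells, all challenged.

At 20 hours I will divide each low-frequency resistance, less its cell-free value, by its corrected baseline to get R. Protection is 100 × (R_test − R_toxin)/(R_MRS − R_toxin). I will keep the inoculum where the combination most exceeds the two separate effects added together. Yellow wells stay in the analysis, since protective cultures can reach pH 5.

The starting value rests on limited work with TEER, so I will confirm the peak on a fresh electrode plate.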